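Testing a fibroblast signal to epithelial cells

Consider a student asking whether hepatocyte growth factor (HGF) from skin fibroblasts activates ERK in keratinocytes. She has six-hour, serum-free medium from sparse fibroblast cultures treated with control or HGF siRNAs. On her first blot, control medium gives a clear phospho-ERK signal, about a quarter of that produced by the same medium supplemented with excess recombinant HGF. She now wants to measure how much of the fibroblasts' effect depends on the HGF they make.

A cell's response follows ligand concentration only while it remains below its plateau. In the simple model response = C/(C + EC50), C is the concentration and EC50 is the concentration giving half the maximum. Far above the EC50, removing most of a ligand changes little. This is why potent tumour media often have to be titrated, and compared at a shared submaximal dilution, before a knockdown becomes visible.

The student's medium gives only about a quarter of the response it produces with extra HGF. It is already well below the plateau, so a meaningful loss of HGF activity should register. Dilution would push her signal towards background. She should use the medium as collected and follow the ordinary procedure.

1. Establish by ELISA that several independent siRNAs lower HGF in the medium, keeping fibroblast numbers, volumes and collection times matched.
2. Starve the keratinocytes of serum and growth supplements. Exchange their medium completely for warmed, undiluted control or knockdown medium, and give baseline wells unconditioned medium.
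3. Lyse after 5 minutes and quantify phosphorylated and total ERK within the linear range of detection.
4. Subtract the baseline ratio from each treated ratio. Calculate the fraction of the response lost as 1 − (knockdown response/control response), and repeat with independently prepared media.
5. Return recombinant HGF to the knockdown medium at the amount needed to match the control, and check that the response recovers.
6. Compare with an HGF neutralising antibody and inhibition of its receptor, MET. A stronger effect of receptor inhibition may indicate residual ligand.

The results can be read in the usual way. A reproducible decrease that add-back reverses supports a contribution from HGF, although other factors may sustain some phospho-ERK. An unchanged response, given good depletion and precise measurements, argues against a substantial contribution. Either conclusion applies to these culture conditions and need not hold in intact skin.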